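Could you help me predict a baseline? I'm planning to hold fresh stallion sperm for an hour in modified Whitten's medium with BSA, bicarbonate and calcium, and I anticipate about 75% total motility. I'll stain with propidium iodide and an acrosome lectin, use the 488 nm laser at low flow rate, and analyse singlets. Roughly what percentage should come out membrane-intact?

The words that catch my eye are "analyse singlets". You are setting aside everything large, and a step meant to clear away rubbish can carry off the very population you want if that population travels in bigger pieces. People isolating vesicles from infected leaves face this: the medium-speed pellet they might throw out holds most of the recoverable pathogen cargo, probably in larger compartments.

Your equivalent of that pellet is sperm agglutinated head to head. In your medium the swimmers join these clumps, while dead cells mostly stay free and get counted. Although at least 75% or so should really be intact, expect a reading around 45–55%, with an inflated total acrosome reaction.

To get a usable baseline, you need those live cells back in the count. Dilute to one million sperm in 1 mL of Dulbecco's PBS and add 1 µL of fixable red viability dye for 30 minutes in darkness. Fix with 145 µL of 16% paraformaldehyde. Wash, give ten minutes in 1% Triton X-100, wash again, and stain with FITC-PSA in Accumax. Compare with total motility from an unfixed aliquot: integrity should be within about four points of it, or higher.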